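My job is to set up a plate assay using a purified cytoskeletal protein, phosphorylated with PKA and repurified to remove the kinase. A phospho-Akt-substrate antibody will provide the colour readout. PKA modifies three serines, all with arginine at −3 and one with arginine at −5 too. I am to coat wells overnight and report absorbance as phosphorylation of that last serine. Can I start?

Wells cannot separate proteins by size, but with only one purified protein present, I am not worried about unrelated phosphoproteins.

I am less comfortable that two candidates have been dismissed for missing one feature. A checklist based on familiar positives will fail the unfamiliar ones, leaving the answer looking simpler than it is. Fly mutants made by transposon excision can look normal by local PCR and still lack detectable protein, possibly because of a small regulatory lesion farther away.

My checklist is the Akt motif. If the dismissed serines contribute, I will credit their signal to one residue and overstate its phosphorylation.

On blots, Akt-substrate antibodies can detect PKA-type sites lacking the −5 arginine, so removing the signal can take combined mutations. I only suspect the same in wells, and will check first. I will coat equal amounts of wild type, each single mutant and the triple, with and without PKA treatment. If induced signal survives the consensus substitution but disappears in the triple, I will need a validated site-specific antibody.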